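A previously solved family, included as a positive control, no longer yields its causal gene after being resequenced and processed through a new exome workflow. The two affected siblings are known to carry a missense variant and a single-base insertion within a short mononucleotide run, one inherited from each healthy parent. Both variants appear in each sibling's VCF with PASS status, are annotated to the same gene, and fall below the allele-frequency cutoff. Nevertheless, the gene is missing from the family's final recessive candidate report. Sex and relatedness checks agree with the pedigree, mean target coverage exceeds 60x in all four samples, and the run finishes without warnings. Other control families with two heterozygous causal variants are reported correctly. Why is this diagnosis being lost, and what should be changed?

Most likely, the insertion has been missed or filtered in the parent who carries it. Indels in mononucleotide runs are difficult to call, and 60x mean coverage says little about that site. A filter requiring one variant from each parent then discards the pair, even though both children's calls pass.

Inspect both sites in all four samples, comparing the reads in IGV with the genotype, depth, allele counts and genotype quality entering the filter. That should distinguish these causes:

1. The parent's genotype is missing, low quality or wrongly homozygous reference. Look for low local depth or insertion reads without an accepted call. Jointly genotype the family from gVCFs, and never convert absent records to reference when merging. If the reads are inconclusive, confirm by Sanger sequencing in both directions.

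2. The insertion is called but represented differently between relatives. It can be placed at different positions within the run or inside a multiallelic record, defeating exact matching. Split and left-align all records with bcftools norm against the same reference before comparing them.

3. All four genotypes are correct and match, but a later rule removes one variant. A homopolymer mask or a consequence or prediction filter could leave its partner as a lone heterozygote. Trace both through the intermediate files and amend the step where one disappears.

For a quick confirmation, set the carrier parent's genotype to a confident, matching heterozygous call in a test copy and rerun the filter. If the gene returns, you have located the failure.

Joint calling alone may not prevent a recurrence, so also change the inheritance logic. First list every gene in which the affected siblings share two rare variants, then use parental genotypes to rank and phase, treating uncertain ones as unknown. Keep pairs with a variant called in neither parent, flagged as phase unresolved. This also protects pairs with one de novo allele. Inspect the parents' reads whatever the genotype quality, because even a confident reference call can be wrong beside a repeat. Expect a longer list containing artifacts and pairs in cis, but reject on inheritance only when the reads support it. Log the reason for every exclusion, retain this family as a regression test, and reanalyse any negative families already processed.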